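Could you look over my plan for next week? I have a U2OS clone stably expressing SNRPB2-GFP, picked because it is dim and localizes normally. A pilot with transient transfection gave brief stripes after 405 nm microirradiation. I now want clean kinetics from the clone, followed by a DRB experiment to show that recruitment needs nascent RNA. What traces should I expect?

Be ready for a nearly flat untreated trace and a stripe that appears with DRB. In a dim clone, most molecules may be busy splicing. Transfection can supply spare protein, and inhibition can release occupied protein.

1. Image the clone beside transient transfectants, recording every nucleus's starting brightness.
2. Give separate dishes of the clone vehicle, 50 μM DRB or 100 nM spliceostatin A for one hour. Day-long exposure can deplete repair proteins.
3. Film immediately after identical irradiation, including a GFP-only control.
4. Subtract background and calculate R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. Count recruitment when R exceeds one by more than undamaged regions fluctuate.

If higher expression and both drugs reveal stripes, availability is a plausible limit. Photobleach undamaged nuclei to see whether the drugs speed recovery. Faster recovery with weaker recruitment at comparable damage would instead favor your nascent RNA idea.

My prediction is borrowed from SNRPA1, so it needs testing for your subunit. A drug-induced stripe also would not establish that endogenous SNRPB2 normally accumulates.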